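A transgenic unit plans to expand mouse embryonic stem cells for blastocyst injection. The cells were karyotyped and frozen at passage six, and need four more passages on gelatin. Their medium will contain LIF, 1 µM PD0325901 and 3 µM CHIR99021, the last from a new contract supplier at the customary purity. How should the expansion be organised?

Most people would worry about time in culture, but these cells will reach only passage ten. Less conspicuous is that an ingredient will change makers, with only its label to vouch for it. A specification leaves minor constituents free to vary, so a sensitive process can shift abruptly while routine checks still pass. One brand of the euthanasia drug pentobarbital, possibly through its additives, nearly silences the response of rat artery linings to flow, while another spares it. The tissue passes its viability test either way.

Here the replaced ingredient is CHIR99021, and the reassuring test is colony growth. The unit could end up injecting cells that their old karyotype no longer describes.

In rat embryonic stem cells, CHIR99021 of comparable purity from another supplier can double aneuploidy or worse in about three passages, without obviously affecting growth or death. The evidence is limited, and for mouse cells this is a suspicion to test. Leave the main stock frozen and divide one vial between media differing only in inhibitor source. After at least three passages, score about 55 G-banded metaphases from each, blind. Expand in the new product only if euploidy meets the injection threshold and the confidence interval for the difference excludes an unacceptable drop. If it fails, use unexposed cells and the old product. In either case, karyotype again before injection.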